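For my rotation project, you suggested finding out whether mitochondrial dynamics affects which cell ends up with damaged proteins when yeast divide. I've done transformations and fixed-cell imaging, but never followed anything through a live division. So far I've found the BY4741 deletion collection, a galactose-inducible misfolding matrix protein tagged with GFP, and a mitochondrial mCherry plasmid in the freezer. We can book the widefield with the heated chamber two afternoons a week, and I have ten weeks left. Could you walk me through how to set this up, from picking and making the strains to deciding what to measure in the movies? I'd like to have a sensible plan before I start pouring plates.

I'd compare wild type with dnm1Δ fzo1Δ, which lacks fission and fusion but keeps tubular mitochondria. Include dnm1Δ only as a shape control, because its nets collect aggregates and can hide a retention defect. In weeks one to three, delete FZO1 in the collection's dnm1Δ using hygromycin resistance. Order matters, since fzo1Δ and mgm1Δ alone lose mitochondrial DNA. Verify the deletions by PCR, check that the plasmid markers differ, transform, and keep three clones that grow on glycerol.

Use week four for pilots, confirming that the double mutant is tubular. Grow cells to early log phase in selective medium with 2% raffinose and induce with 2% galactose for about 90 minutes, adjusting to get several clear foci. Then add 2% glucose so that you follow existing protein. Check that the mCherry isn't galactose-driven too.

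Stick cells to concanavalin A-coated glass under synthetic medium at 30°C, prewarming the chamber for an hour. Take stacks at 0.6 µm steps every five minutes for three hours, with minimal light. Divisions should take roughly 90 to 120 minutes, and if they are slower than in unilluminated fields, reduce exposure.

Spend weeks five to eight collecting about 150 divisions per strain over at least three days, imaging all strains each session, and leave two weeks for blinded analysis. Record foci per mother over time, whether the bud receives one, and the bud's share of GFP and mCherry. Compare transmission per focus too. Slower clustering and more inheritance in the double mutant would implicate dynamics, without separating fission from fusion.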